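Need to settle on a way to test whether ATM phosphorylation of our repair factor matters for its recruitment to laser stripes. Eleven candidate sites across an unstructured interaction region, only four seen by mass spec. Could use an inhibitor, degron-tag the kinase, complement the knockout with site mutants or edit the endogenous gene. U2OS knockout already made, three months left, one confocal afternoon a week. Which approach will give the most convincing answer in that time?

Complement the knockout with site mutants, and run an ATM inhibitor on the same lines. The inhibitor tests the kinase and the mutants test the sites. Neither is enough alone, because ATM also drives recruitment through H2AX and MDC1, while eleven substitutions could disrupt an interaction region regardless of phosphorylation.

Map binding motifs first, including their flanks, where alanines can cause small binding losses that add up. For a DYNLL1 motif, protect the three-residue anchor, at least five residues upstream and a couple downstream. Other partners need their own boundaries, and sites bound through the phosphate itself needn't be spared.

- In weeks 1 and 2, order GFP-tagged wild type, a four-alanine mutant of the observed sites and an eleven-alanine mutant, since mass spec can miss sites. Leave any protected sites unchanged in both, and test those singly and together by transient expression. Meanwhile, stripe transiently expressed wild type after an hour with DMSO or 10 µM KU-55933, confirming inhibition by phospho-CHK2.
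- In weeks 3 to 6, make inducible lentiviral pools and sort for matched, near-endogenous expression. Check for loss of damage-induced phosphorylation by IP and a phospho-ATM-substrate blot.
- In weeks 7 to 10, image all three lines with and without inhibitor on at least three afternoons, aiming for 15 to 20 cells per condition. That leaves two weeks spare.

Presensitise with 10 µM BrdU for 24 hours and use the lowest 405 nm dose that gives reliable recruitment, because heavy damage brings in DNA-PK and ATR. Stripe several cells per field, image every 10 to 15 seconds for ten minutes, and compare both rate and plateau.

The convincing result is a mutant that recruits like inhibited wild type and gets no worse with inhibitor. If it is much worse than inhibited wild type, suspect another kinase or damage to the region. Adding a DNA-PK inhibitor tests the first, and checking for even partial loss of partner binding with unphosphorylated fragments tests the second. You could also keep the serines and threonines and change the adjacent glutamines that ATM recognises, but within a motif or its flanks that can weaken binding too. I'd skip phosphomimetics, as their failure tells you little.

If the inhibitor does nothing in the pilot, test redundancy and later retention before building lines. A degron adds little over the drug here, and endogenous editing is better saved for when you've narrowed down the sites.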